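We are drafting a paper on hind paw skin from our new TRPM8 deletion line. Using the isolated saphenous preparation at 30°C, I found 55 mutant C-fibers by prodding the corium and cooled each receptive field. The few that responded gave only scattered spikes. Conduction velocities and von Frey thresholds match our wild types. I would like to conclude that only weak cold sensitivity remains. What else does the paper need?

It needs a search with cold itself, in mutants and wild types alike. With 55 units, you could have missed a strongly responding class as frequent as 3/55, or about 5%. Such fibers can have ordinary velocities and von Frey thresholds, so your matching values do not exclude them.

First, warm the bath to 33–35°C and increase perfusion, because 30°C may already be below their activation threshold. Split filaments down to one to five mechanical fields with C-fiber activity, and set the gain for small spikes. Sweep a 1 cm³ ice cube slowly over the corium without contact. Wherever firing starts at once and ends soon after withdrawal, place a ring, verify one unit and allow rewarming. Then cool to about 7°C over 60 seconds and check mechanosensitivity.

Expect only a few hits per hundred mutant filaments, so screen at least 100, with similar effort in controls. Report positive filaments over all filaments tested.

Keep the prodded sample for percent responders, and repeat it at the new temperature. Plot spike count, peak rate and threshold separately for each search. Attributing a few strong fibers to any channel will require pharmacological confirmation.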